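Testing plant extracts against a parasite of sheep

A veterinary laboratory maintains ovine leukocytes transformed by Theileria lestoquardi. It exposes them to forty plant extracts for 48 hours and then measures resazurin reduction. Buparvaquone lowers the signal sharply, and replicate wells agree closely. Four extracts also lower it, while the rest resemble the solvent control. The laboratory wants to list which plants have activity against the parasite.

That list requires a parasite measurement for all forty extracts. Resazurin reports mainly host metabolism. The four positives may simply poison leukocytes, and the negatives remain undetermined, because a treatment can lower Theileria load about as much as buparvaquone while the host grows normally for days. Evidence for this is narrow, so check directly whether it applies to these cells.

Repeat the exposure with solvent and buparvaquone (50 ng/mL) controls. Stain with DAPI and a parasite marker verified in this species. Count host cells and parasite nuclei per cell, scoring at least 50 cells per condition in three experiments. Percentage infection is inadequate, since a cell with a shrunken schizont still counts as infected.

Calculate reduction as 1 − (treated nuclei per cell / solvent nuclei per cell). Call hits on this value alone, for example at three control standard deviations beyond solvent. Then consult host counts. Normal numbers indicate a host-sparing hit, whereas reduced numbers call for a toxicity test on uninfected cells. Confirm hits at lower doses and in another infected line.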